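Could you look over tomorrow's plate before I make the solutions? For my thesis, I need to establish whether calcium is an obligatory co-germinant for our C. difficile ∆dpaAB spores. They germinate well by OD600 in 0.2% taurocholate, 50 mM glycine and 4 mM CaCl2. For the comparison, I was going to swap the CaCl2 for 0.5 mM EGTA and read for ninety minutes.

That plate could wrongly declare the calcium signal obligatory, because EGTA also removes the low-micromolar calcium that germination apparently needs as a cofactor. Make your comparison by leaving out CaCl2 and keeping the buffer untreated. If those spores germinate, the signal is optional.

Separately, find the lowest inhibitory EGTA dose that largely prevents germination, searching 0–50 µM and especially 2–10 µM. Run wells with and without that dose, each with and without equimolar CaCl2. If calcium restores some germination but does nothing alone, you have support for a trace requirement, though its mechanism remains unproven.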